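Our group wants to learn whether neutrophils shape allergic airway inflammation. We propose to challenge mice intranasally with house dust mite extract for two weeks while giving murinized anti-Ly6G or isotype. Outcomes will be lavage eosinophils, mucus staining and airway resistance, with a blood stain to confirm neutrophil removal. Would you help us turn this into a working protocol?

The most useful change is to track monocyte numbers too. When mice have TPA-inflamed skin, this antibody nearly eradicates neutrophils and also boosts monocytes in the circulation. That is grounds for looking in your airway model, where it may or may not occur. Your proposed stain would look satisfactory either way.

1. Make allergen-challenged, isotype-treated mice the comparator. Naive mice would mix the effects of inflammation with those of the antibody.

2. Design a panel for both populations. Treatment interferes with Ly6G staining, so find neutrophils through CD11b, intermediate Ly6C and side scatter. Exclude Siglec-F-positive eosinophils and alveolar macrophages. CD115 helps identify blood monocytes.

3. Collect blood for absolute counts 24 hours after each injection. At termination, digest the same lung lobe from every mouse and add counting beads. Calculate cells per lobe as beads added × cell events ÷ bead events. Express lavage eosinophils as numbers too, since losing neutrophils distorts every percentage.

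4. Accept the regimen if neutrophils are eliminated and monocyte counts agree with controls within reasonably tight limits. A higher monocyte proportion alone is no reason to change it.

5. If blood or lung monocytes increase, postpone interpretation and repeat with rat 1A8 and a rat isotype. The skin schedule is four intraperitoneal doses of 200 μg over two weeks, one with each TPA application. There it gives less complete depletion and no discernible monocyte increase. Pilot it around your challenges.

6. In that repeat, confirm that monocytes remain at control levels and that lung neutrophils are still substantially reduced at termination. Mice can raise antibodies that inactivate the rat reagent.

7. Judge the airway outcomes across both regimens, because neutrophils spared by rat 1A8 could sustain a response. Concordant outcomes argue against extra monocytes as the explanation. With discordant outcomes, poor depletion or another monocyte increase, make no claim yet and try genetic neutropenia with the same measurements.

Begin with the murinized cohort, and reserve one lobe per mouse for counting.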